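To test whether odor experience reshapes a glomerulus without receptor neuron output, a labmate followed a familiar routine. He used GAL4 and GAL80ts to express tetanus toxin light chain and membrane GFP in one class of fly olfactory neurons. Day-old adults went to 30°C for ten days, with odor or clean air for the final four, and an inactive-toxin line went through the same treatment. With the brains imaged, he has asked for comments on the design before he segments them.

Repeat the experiment with older flies and a much smaller toxin dose: about eight adult days at 17°C, followed by only about four at 27.5°C. Adult-only expression does not make the toxin harmless. It can damage axons, more so in young flies and with warmer induction, and damaged axons would probably shrink or distort the labeled region. His present volumes could therefore show an apparent silencing effect, or miss real growth. The inactive line does not settle the matter, because injury and blockade both require active toxin.

The repeat should run as follows.

1. Pilot a few ages, temperatures and durations around those values. They come from practical observations in one neuron class, where the benefit was not quantified, so his driver and insertion may behave differently.
2. Have someone unaware of genotype score the labeled axons for beading, fragmentation and loss before any segmentation. The existing images deserve the same inspection. Where damage appears, start later, lower the temperature or end sooner.
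3. Check that output is blocked, for example by imaging projection neurons during odor pulses. Keep the least severe condition that achieves this.
4. For the main experiment, rear at 17°C and retain the eight-day wait, since its purpose is to make the axons less susceptible. Unless the pilot indicates otherwise, shift to 27.5°C, deliver odor or air during the four warm days, and dissect near day 12. A longer induction would need fresh validation.
5. Put inactive-toxin flies through every stage in parallel. Assess odor effects by dividing each volume by the median for air-exposed flies of the same genotype. Assess silencing alone from raw volumes, which preserve baseline differences.

His conclusions should refer to toxin-sensitive release, which can include neuropeptides as well as acetylcholine. He should also state that this design leaves plasticity confined to early adulthood untested.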